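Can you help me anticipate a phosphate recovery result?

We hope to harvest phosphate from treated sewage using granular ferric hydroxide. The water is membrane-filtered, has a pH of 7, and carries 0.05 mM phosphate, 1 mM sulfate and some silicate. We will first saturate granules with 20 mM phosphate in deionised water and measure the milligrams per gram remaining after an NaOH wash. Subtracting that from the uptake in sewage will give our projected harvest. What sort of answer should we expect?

Clogging by suspended solids is the usual fear with sewage, but your membrane removes those.

I'm more interested in the subtraction, which assumes that a permanent store of fixed size fills first under any conditions. Being hard to empty doesn't show that a site is quick to fill. Some persistent binding may develop only when a solute is plentiful and has the surface to itself.

Your stock is four hundred times richer in phosphate than the sewage and lacks the other anions. Its residue could rival your whole service loading, so the calculation may predict little or no harvest, and you might abandon a workable process.

The warning comes from iodate on hydrous zirconium oxide. Concentrated pure feed leaves an alkali-resistant residue, whereas more dilute feed with sulfate usually strips almost completely, probably in part because sulfate competes for the irreversible sites. Neither a fixed mass nor a fixed percentage describes it. Phosphate binds iron oxides much more strongly than sulfate does, so your granules may behave differently, and only a direct test will tell.

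Load fresh granules with the filtered sewage at the intended contact time, summing uptake until outlet phosphate settles at the inlet level. Rinse briefly, strip, and divide release by uptake. Confirm any shortfall by digesting the granules alongside an unused blank, and project the harvest from several such cycles.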